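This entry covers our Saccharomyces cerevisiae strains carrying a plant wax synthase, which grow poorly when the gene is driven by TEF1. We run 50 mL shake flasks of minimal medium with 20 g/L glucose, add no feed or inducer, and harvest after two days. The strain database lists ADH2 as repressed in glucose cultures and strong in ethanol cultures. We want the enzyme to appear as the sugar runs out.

1. Start with SSA1, include HXT7, and keep ADH2 only as a comparator. ADH2 can be around thirty times weaker after glucose exhaustion than on ethanol alone. SSA1 peaks near our 48-hour harvest, while HXT7 suits a 24-hour one.

2. Integrate each ahead of GFP, using one locus and terminator so that only the promoter differs. Include TEF1 and GFP-free controls.

3. Use production medium with 100 mM MES to limit acidification. Sample early, every four hours around glucose exhaustion, and through to harvest. Assay glucose and ethanol, because timing varies with inoculum.

4. Immediately read 5,000 to 10,000 cells by cytometry. Correct mean fluorescence for size using forward and side scatter: N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), taking Nref from the GFP-free control.

5. Require low early and high late expression. Check SSA1 for leakiness in the producer, since stress induces it.

6. Compare growth and wax titre with the best two promoters. SSA1 has only thin reporter evidence behind it, and recovered growth may just mean negligible production.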